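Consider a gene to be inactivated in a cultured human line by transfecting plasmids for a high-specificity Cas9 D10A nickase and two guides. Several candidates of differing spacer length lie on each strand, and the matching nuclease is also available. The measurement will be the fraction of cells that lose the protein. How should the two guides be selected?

Select by measuring pairs with the intended nickase, and keep weak guides in the running by giving them strong partners.

To see why, let N(A) be knockout from guide A with the nuclease, and P(A,B) be knockout from guides A and B with the nickase. N(A) arises when one complex cuts both strands. P(A,B) arises when two complexes each cut one. Filtering on N is safe only if low N(A) implies low P(A,B). It does not, since weak guides, including 21-nt and 17-nt ones, can form working pairs. Hence P must be measured.

A high N(B) still shows that B is expressed and engages its target, making it a sensible partner. Place it opposite A, PAMs outward, within about 100 bp. Use eSpCas9(1.1)-D10A, or Sniper-Cas9-D10A for a 17-nt spacer.

Lone nicks can contribute knockout too, so measure these as S(A) and S(B), keeping total DNA fixed and including non-targeting and working-pair controls. Rescue means that P(A,B) clearly exceeds N(A), S(A) and S(B). Rank rescued pairs with the rest and choose the highest P.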